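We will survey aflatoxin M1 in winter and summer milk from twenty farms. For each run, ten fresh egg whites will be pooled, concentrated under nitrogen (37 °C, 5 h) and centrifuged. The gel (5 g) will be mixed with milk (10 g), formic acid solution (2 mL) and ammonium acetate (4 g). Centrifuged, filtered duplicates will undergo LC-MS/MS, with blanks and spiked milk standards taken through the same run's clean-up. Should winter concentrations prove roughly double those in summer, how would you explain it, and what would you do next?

Let's first ask whether the clean-up could manufacture a twofold difference. Conventional sorbents are made to be uniform, whereas our gel comes from eggs whose protein and water content vary, and winter and summer runs may use different batches. But we pool ten whites, and our spiked standards pass through the same run's gel as the samples. A batch that changes recovery or ion suppression changes both together, while the blanks reveal any toxin or interference contributed by the eggs. Little of that variation should survive calibration.

That calibration does rely on spiked milk behaving like naturally contaminated milk. Aflatoxin M1 associates with casein, and milk protein and fat change with season. However, the binding is noncovalent, so added toxin should partition much like native toxin, and seasonal composition typically shifts by roughly a tenth. We would need relative recovery to halve in one season, which is implausible from so modest a change.

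So we would read the doubling as real, most likely reflecting feed. In winter, cows generally eat more stored maize, silage and concentrates, which can carry aflatoxin B1, and less fresh pasture. The liver converts B1 to M1, which reaches milk within a day or so.

Next we would collect ration and storage records, measure B1 in each farm's feed, and check whether intake tracks milk M1, allowing for yield and lactation stage. We would compare concentrations with the applicable limit (0.05 µg/kg in the EU, 0.5 µg/kg in the US), replace contaminated feed and retest the milk after about a week.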